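Rescue gets exaggerated whenever the thing scored can look normal while the thing needed has failed. I met this twice in today's reading.

In Arabidopsis repair mutants, chromosomes can appear whole at the first meiotic division, then fall into fragments at the second. Broken pieces are probably held against their sister copies until those separate, so early scoring credits repair that hasn't happened.

In ageing mutant flies, nerve branches on flight muscles can stay long while their synapses deteriorate. The stain marks membrane regardless of its condition, so length misses the decline. Both readouts pass damaged specimens.

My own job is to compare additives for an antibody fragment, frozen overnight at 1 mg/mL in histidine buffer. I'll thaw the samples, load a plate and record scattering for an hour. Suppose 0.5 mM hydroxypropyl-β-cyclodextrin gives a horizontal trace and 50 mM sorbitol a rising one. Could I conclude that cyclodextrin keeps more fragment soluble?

That horizontal line is my whole-looking chromosome or long nerve branch, and soluble protein is the unexamined outcome. If aggregates form during freezing and then stop enlarging, I'll credit a rescue and perhaps discard the better additive.

So I couldn't conclude it. Submillimolar cyclodextrin does reduce damage to one antibody, yet one enzyme needs about 75 mM to stay soluble, despite a flat trace at 1 mM. My fragment could go either way. I'll ultracentrifuge a dose series of each additive and rank them by 1 − A/A₀, where A is supernatant absorbance and A₀ is that of never-frozen fragment.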